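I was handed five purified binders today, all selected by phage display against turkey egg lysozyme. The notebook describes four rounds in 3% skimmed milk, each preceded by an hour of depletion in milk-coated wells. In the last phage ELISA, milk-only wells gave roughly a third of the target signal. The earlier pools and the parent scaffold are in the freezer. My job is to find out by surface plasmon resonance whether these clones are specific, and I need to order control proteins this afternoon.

My first thought is to order serum albumin and skip other milk proteins, since the library was depleted against them. But nobody has measured whether that worked, and the milk-only signal could come from cross-reactive clones.

I should start by listing what milk contains and comparing folds as well as sequences. α-Lactalbumin stands out. It has lysozyme's fold despite modest sequence identity and the opposite net charge. A clone could bind it as tightly as lysozyme and still look clean on albumin. That makes it my first control, and the rest of the plan follows.

1. I will order purified bovine α-lactalbumin and record whether it is calcium-depleted, since that affects its conformation.
2. I will compare lysozyme-coated and milk-only wells for each frozen pool to see when the background appeared.
3. I will immobilise lysozyme and α-lactalbumin at similar densities and inject each clone in twofold steps from about 0.08 to 10 µM, going lower if responses saturate.
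4. I will test bovine serum albumin at the top concentration, adding cytochrome c as a charge match if there is room.
5. I will run the parent scaffold over every surface to learn whether binding was acquired.
6. I will report Kd(α-lactalbumin)/Kd(lysozyme) per clone, keeping the orientation and fitting model the same. A ratio near one means no discrimination. Any Kd above 10 µM is approximate, and oligomers on dense surfaces give only apparent affinities.

If α-lactalbumin is positive while the unrelated proteins and parent are negative, I will suspect a shared epitope. If unrelated proteins bind, I will suspect stickiness.

There is too little evidence to predict how often depletion fails, so these clones may be fine. If they discriminate poorly, I will propose changing blocker, counter-selecting with purified α-lactalbumin and measuring again.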